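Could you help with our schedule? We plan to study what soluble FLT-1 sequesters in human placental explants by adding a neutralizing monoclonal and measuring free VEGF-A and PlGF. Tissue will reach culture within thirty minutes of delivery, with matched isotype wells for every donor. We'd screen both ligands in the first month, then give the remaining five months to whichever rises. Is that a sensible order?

People usually worry about tissue deteriorating in transit, but your thirty-minute transfer keeps that small.

I'm more concerned that you will eliminate a candidate because it fails to appear when its binder is blocked. What appears is approximately the quantity held times the fraction let go. When that fraction varies among candidates, a screen can select the one most easily freed and reject the one most heavily stored.

For you, that could mean five months on VEGF-A while a substantial PlGF pool goes unnoticed. The antibody AF471 displaces mouse VEGF-A from plate-bound FLT-1 and leaves PlGF-2 apparently untouched. Nobody knows why, and that narrow evidence can't tell us what your monoclonal does with human proteins.

Put a week of plate work ahead of the screen, because a neutralizing antibody may release one ligand and not its neighbour at an overlapping site. Coat with human FLT-1, block, and preload each ligand separately at about 2 ng/ml for two hours at room temperature. Follow with six hours of ligand alone, ligand plus isotype, or ligand plus antibody at doses bracketing your culture dose. Wash, then detect with biotinylated anti-ligand antibody and streptavidin-HRP. Subtract background and calculate displacement as 1 − (antibody signal / isotype signal).

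Let the screen set priorities only among ligands that your antibody displaces. For one that resists, reserve early tissue deliveries for measuring its complexes directly.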